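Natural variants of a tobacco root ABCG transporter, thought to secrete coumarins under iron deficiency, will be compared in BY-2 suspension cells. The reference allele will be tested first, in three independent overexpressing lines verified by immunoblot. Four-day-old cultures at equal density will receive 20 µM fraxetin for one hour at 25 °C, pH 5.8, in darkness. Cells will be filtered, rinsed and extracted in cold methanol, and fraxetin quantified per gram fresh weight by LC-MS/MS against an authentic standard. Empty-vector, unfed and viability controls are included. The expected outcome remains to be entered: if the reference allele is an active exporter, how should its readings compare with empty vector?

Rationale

An exporter should leave cells with less substrate, which suggests lower fraxetin in all three overexpressing lines. That prediction holds only if the free compound extracted after an hour reflects the competition between entry and export.

Entry is unlikely to be limiting. Fraxetin is small and mostly uncharged at pH 5.8, so it should cross the plasma membrane unaided. Its catechol group can oxidise, but acidity and darkness restrain spontaneous loss, and wall peroxidases should be similar across lines. Native exporters could narrow the contrast, although a system induced by iron deficiency should be weakly expressed in ordinary BY-2 medium.

Metabolism is harder to dismiss. Tobacco cells readily glucosylate hydroxycoumarins and store the products in the vacuole, as they do with their own scopoletin. Fraxetin offers two hydroxyls for this reaction. At an illustrative 100 mg of cells per millilitre, the dose supplies only 200 nmol per gram, much of which could be converted within an hour. Cold methanol preserves the glucosides, and an LC-MS/MS method set to fraxetin's mass and retention time will not count them. The reading would therefore represent a small residue, shaped by conjugation, rinsing losses and carryover. A pump could still lower that residue, but its cumulative effect would lie mainly in how much glucoside was trapped. None of the listed controls reveals that pool.

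The outcome to enter is that free fraxetin will probably be low in both overexpressing and empty-vector cells, possibly near the quantification limit, with no dependable difference even if the reference allele is active. Confidence is high that conjugation will be substantial and moderate that it will hide the contrast. The one amendment is to treat half of each extract, after removing methanol, with β-glucosidase under conditions that fully hydrolyse a fraxin standard. Total fraxetin after hydrolysis is the reading in which an active exporter should fall below empty vector.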